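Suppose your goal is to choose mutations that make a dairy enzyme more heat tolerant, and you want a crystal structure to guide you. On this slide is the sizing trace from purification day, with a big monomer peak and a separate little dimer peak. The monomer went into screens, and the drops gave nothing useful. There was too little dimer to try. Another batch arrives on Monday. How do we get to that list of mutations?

Your structure may depend on that little peak, which can become the big one within days. So refrigerate half of Monday's batch, concentrated. Each day, for three days or more, divide dimer area by dimer plus monomer area, and stop if the protein spoils. Once that number settles, rerun the column and give both forms identical screens immediately. What if they turn back into each other? Then hurry, and keep them separate, because perhaps only one crystallizes, and only fresh. The evidence is thin, so let your trays decide which.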